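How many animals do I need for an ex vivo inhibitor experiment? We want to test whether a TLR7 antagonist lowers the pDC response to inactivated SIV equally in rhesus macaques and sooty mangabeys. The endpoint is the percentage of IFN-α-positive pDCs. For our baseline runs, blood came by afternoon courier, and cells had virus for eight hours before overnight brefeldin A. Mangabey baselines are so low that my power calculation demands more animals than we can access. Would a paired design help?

Intracellular staining cannot see cytokine that left the cell before secretion was blocked. Inactivated SIV induces IFN-α strongly within 2 hours, after which mangabey expression drops while macaque expression stays up. Your 8-hour block may miss most of what you hope to inhibit. Pairing is sensible, but get a new baseline first.

1. Arrange to isolate and stimulate cells right after collection, with equal handling times. Hours with a courier may leave mangabey pDCs far less responsive.
2. Give mononuclear cells, at 4 million/mL, 30 minutes in 1 ng/mL IL-3.
3. Stimulate with 3 µg/mL inactivated virus. Set up unstimulated and microvesicle wells as negatives and 10 µM CL097 as the positive.
4. Add 10 µg/mL brefeldin A 2 hours later in both species. This is the essential correction. Earlier addition is unvalidated.
5. Collect at 18 hours and determine the IFN-α-positive share of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

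Background should be under 2%, and CL097 should turn about half the pDCs positive. With virus, anticipate around two thirds in macaques and two fifths in mangabeys. Individual mangabeys vary severalfold, and some virus strains give less.

Support for these timings is limited: the kinetics reflect bulk cells, and the effects of late blocking and delayed processing are poorly documented. Check them by dividing one draw among 2-, 4- and 8-hour blocks, and by comparing fresh with held blood. Also measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours, using:

Fold induction = (IFN-α/reference in stimulated cells) ÷ (IFN-α/reference in unstimulated cells).

Strong early mRNA with faint staining should send you back to the block time. Choose one that catches the briefest response, and recheck for any new stimulus, since slower ones may need longer.

Then recalculate your sample size from the new data, treating response size and duration as separate outcomes.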